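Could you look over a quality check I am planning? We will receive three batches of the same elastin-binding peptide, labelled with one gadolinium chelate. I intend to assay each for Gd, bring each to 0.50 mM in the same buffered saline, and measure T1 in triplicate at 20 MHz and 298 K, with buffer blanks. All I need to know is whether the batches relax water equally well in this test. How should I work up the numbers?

A hasty review would wrongly fault your plan for lacking a dilution series. Relaxivity can change with concentration in single-chelate peptides, which matters when you fit one slope over a wide range or carry a value to another concentration. Your batches are all the same probe at an assayed 0.50 mM, under identical conditions, so any such dependence is shared.

Calculate r1 = [1/T1(sample) − 1/T1(buffer)]/0.50 for each replicate, with T1 in seconds. Compare the batch means against the T1 and assay uncertainties, and go ahead with one value per batch.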